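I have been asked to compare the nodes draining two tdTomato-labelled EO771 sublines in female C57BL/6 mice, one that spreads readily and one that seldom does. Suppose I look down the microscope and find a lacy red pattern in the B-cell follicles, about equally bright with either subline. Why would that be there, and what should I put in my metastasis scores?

I should expect that lace. Tumour-derived tdTomato builds up on the follicular dendritic cell (FDC) networks of these mice, and it does so to a similar degree with good and poor spreaders. The FDCs are probably holding it as antibody-bound immune complexes, though they might instead capture tumour debris without antibody. Showing that the red follows the networks would locate it without settling how it got there. My scoring is the same in either case.

Adding up the red would flatter the poor spreader and narrow the gap. Requiring CD45 negativity would not rescue me, because FDCs are CD45-negative as well.

Nobody has shown that counting on sections outperforms total fluorescence, but it lets me see what I am counting. I will take nodes when the primaries reach the same size, fix them and cut three or more levels. CD21/35 will show the networks, IgD the follicles and DAPI the nuclei. I will leave out the lace and any red inside macrophages, and score only whole, nucleated, tdTomato-filled cells that lack CD21/35.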